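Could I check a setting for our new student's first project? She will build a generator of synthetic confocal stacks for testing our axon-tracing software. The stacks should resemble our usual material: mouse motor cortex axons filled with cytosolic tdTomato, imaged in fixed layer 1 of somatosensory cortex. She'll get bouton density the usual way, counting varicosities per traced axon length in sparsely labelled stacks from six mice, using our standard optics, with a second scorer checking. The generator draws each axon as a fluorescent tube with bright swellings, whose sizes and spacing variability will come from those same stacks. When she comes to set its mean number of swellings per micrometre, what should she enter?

Let's start with what the setting controls. The generator draws bright swellings on a tube, and the tracing software sees only the resulting image, so we need the frequency of visible swellings in our real material.

We might worry that varicosities are an imperfect count of synapses. Some synapses sit on barely thickened shafts, and some swellings hold a mitochondrion without a release site or arise during fixation, although results differ between labs on how common such mismatches are. That would matter if we were estimating connectivity. Here, a nonsynaptic swelling still confronts the tracer, while a synapse with no swelling looks like ordinary shaft in a cytosolic fill. Correcting towards a synaptic density could only take us away from the images we want to imitate.

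Could the software pass on our synthetic stacks and then stumble on real ones because we had drawn too few swellings? The likeliest route is that she misses faint ones or merges close neighbours. But she is using our standard optics, and the sizes and spacing come from the same stacks. An unresolved pair enters as one larger swelling and is drawn as one, much as the tracer would see it. Raising the density to allow for faint swellings, while drawing sizes from the visible ones, would make the axons too beaded. Rendering might merge a few more neighbours, but with boutons typically several micrometres apart and submicrometre lateral resolution, that loss should be small, especially for layer 1 axons running largely parallel to the pia.

That leaves whether the count is representative. Sparse labelling lets her assign swellings to the right axon, and a density per unit length carries over to more crowded scenes. Six mice and a second scorer give reasonable protection against an odd animal or an idiosyncratic threshold.

There is little risk of a mismatch, then, because she is counting the same thing that she is drawing. She should enter her measured mean number of varicosities per micrometre of traced axon, without correction.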